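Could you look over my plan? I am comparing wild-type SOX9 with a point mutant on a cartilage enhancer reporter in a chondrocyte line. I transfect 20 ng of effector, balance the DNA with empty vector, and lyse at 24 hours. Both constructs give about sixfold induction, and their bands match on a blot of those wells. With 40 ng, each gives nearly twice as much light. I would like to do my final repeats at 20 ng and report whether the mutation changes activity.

Go ahead at 20 ng and 24 hours. An earlier harvest or lower dose is needed when overexpression pushes both variants to a ceiling, allowing the weaker to catch up. Your signals nearly double with twice the plasmid, so the assay has room to show a stronger variant.

Run independent transfections, divide each signal by its matching empty-vector control, and calculate mutant induction over wild-type induction with a confidence interval. If the ratio stays near one, report no detectable difference on this reporter at that dose and time.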